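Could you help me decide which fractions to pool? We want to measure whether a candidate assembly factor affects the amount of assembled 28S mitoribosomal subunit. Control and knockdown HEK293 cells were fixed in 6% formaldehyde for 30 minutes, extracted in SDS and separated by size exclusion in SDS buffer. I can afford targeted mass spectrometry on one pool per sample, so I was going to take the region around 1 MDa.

Before pooling, blot control fractions for several 28S proteins and compare them with an unfixed, native separation. Expect the fixed proteins to elute late, at tens of kilodaltons. Fixation that holds cytosolic complexes together can fail in the mitochondrial matrix, and SDS frees any unlinked subunits. Your megadalton pool could therefore contain almost no 28S protein in either sample. Evidence for this is limited, which is why the blot comes first. If the subunit holds together only natively, measure the knockdown's effect in native fractions.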